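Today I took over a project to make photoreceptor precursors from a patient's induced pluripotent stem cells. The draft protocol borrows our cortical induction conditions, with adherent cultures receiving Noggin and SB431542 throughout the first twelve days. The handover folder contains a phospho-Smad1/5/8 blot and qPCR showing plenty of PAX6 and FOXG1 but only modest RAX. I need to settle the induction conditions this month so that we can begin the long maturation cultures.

I should run this line with and without SB431542 before fixing the protocol. Raising both inhibitors is tempting, because combined BMP and Activin/Nodal blockade promotes retina in Xenopus caps. In adherent human embryonic stem cells, however, sustained blockade can lower eye-field genes and favor other forebrain markers. PAX6 cannot reassure me, since cortex expresses it too.

I will set up neither inhibitor, each alone, and both, at matched density in the same medium. I will add a Noggin arm with SB431542 for days one to four, remembering that even this exposure can impair eye-field expression. RAX and SIX6 will be my early readouts, followed by actual retinal tissue formation.

I also need both phospho-Smad2 and phospho-Smad1/5/8, each normalized to loading and then to untreated cells. Noggin and truncated BMP receptor can suppress both pathways in frog caps, so if SB431542 changes nothing, Smad2 may already be low. I can call a Noggin dose BMP-selective only if it spares Smad2, and possibly none will.

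The human evidence is limited to transcripts in narrow conditions, and other groups' experience is mixed. I will repeat the comparison in independent differentiations and keep whichever condition makes retina best.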